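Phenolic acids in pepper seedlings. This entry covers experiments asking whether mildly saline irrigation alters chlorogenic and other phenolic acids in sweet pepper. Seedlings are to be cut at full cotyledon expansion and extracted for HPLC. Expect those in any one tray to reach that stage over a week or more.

1. Grow four untreated and four treated trays first. In melon, early and late sprouts differ severalfold in phenolic acids at matching stages. Pepper needs checking.
2. Pick both cohorts at full expansion and assay each target separately per unit dry mass, since totals hide opposing differences.
3. Compare the cohorts' concentrations and salt responses, because either can distort a mixture.
4. Pool for this lot and dose only if any differences are clearly negligible. Splitting lacks a direct comparison with pooling, but if differences matter or readings are inconclusive, sample separately and analyze cohort as a factor.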